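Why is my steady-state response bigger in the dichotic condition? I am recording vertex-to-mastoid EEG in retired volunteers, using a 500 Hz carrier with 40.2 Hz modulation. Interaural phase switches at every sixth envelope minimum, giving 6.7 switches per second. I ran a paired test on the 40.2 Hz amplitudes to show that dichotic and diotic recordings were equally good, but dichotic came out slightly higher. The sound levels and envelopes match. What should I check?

Your switching response has harmonics, and the sixth sits exactly on 40.2 Hz. A small harmonic of amplitude H at relative phase φ shifts that peak by approximately H cos φ, enough for a paired test to notice. A slight increase is expected with your settings, even though one-off phase changes can cause suppression.

Use epochs spanning whole switching cycles and average the spectra while they are still complex. Look along the harmonic series in both conditions, especially at 33.5 and 46.9 Hz. If dichotic peaks there are roughly the size of your paired difference, overlap could explain it. This is only suggestive, as the mechanism lacks a direct test and a pulsing envelope response would also give side peaks. Don't deduct their heights, since phase matters. Take envelope amplitude from diotic trials, and demonstrate quality with nonharmonic noise levels and rejection rates.

For your next volunteers, double the modulation to 80.4 Hz and keep the switch rate. The harmonics have largely faded there, so your quality comparison is safer. Also interleave diotic trials with equally large jumps in both ears.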